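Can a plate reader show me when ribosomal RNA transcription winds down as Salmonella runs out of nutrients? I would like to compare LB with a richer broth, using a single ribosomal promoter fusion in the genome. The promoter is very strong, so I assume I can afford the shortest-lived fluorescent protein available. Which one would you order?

A strong promoter is no guarantee. The fast AAV and LVA degradation tags leave usable signal on plasmids, yet in at least one Salmonella strain they make single-copy reporters invisible to a plate reader, even strongly expressed ones. Use the slower ASV tag on mNeonGreen. Its signal halves in roughly an hour without new synthesis, and it reveals the drop on entering stationary phase that untagged mNeonGreen hides. Findings vary among labs, so try all three of untagged, ASV and AAV at your insertion site. Order those together, with ASV as your intended reporter.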